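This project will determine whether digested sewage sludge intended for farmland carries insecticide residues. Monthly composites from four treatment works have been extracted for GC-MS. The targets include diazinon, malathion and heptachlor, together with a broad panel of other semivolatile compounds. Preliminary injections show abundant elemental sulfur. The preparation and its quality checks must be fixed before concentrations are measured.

Most analysts would first reach for tetrabutylammonium sulfite, since copper reputedly degrades these insecticides. That reputation belongs to fine powder. We will use high-purity, 10–40 mesh copper granules, which require less labor and should be at least as gentle overall. Our planning value for solvent spikes is 85–90% recovery.

Granules will be activated with concentrated hydrochloric acid and triple-rinsed successively with ultrapure water, methanol and dichloromethane. Half-teaspoon portions will be added until discoloration stops. Extracts will be refrigerated overnight and topped up with copper if darkening resumes.

Triplicate recoveries will be calculated as 100 × treated response / untreated response, each normalized to an internal standard added after cleanup. Insecticide values well under 80% will prompt a review of particle size, residual acid and dose before any change of method. Treated blanks will track plasticizers.

The planning value rests on limited evidence and is unverified for sludge. We will therefore spike real extracts at relevant concentrations, subtract native residues, and confirm that the sulfur peak at m/z 64 and 256 disappears.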